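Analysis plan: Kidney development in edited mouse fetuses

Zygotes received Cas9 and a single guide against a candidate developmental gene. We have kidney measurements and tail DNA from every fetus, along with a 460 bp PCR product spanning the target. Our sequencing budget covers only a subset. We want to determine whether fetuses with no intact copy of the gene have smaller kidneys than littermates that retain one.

The usual screen places a wild-type-specific primer over the cut and counts any band as an intact allele. However, Taq can amplify small indels at 1.5 mM MgCl₂, which would put biallelic mutants in our comparison group and blur any difference.

We will therefore calibrate on wild type and sequenced mutants, including one-base indels, before assigning groups. Labs disagree on whether hotter annealing suffices, so we will test both an annealing gradient in ordinary mix at 16–30 cycles and a 0.75–1.5 mM MgCl₂ titration at 40–45 cycles. Steps will be finest around 0.8–1.0 mM, the likely window. Template and dNTPs will stay constant, since dNTPs bind magnesium.

We will accept conditions where wild type amplifies in three repeats and mutants stay blank, then check by dilution whether about 1% wild type is detectable.

Fetuses with a first-round product but no selective band will be sequenced, and in-frame alleles analysed separately. First-round failures will remain unclassified. Kidney size will be compared within litters, recognising that band-positive fetuses may include largely edited mosaics.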